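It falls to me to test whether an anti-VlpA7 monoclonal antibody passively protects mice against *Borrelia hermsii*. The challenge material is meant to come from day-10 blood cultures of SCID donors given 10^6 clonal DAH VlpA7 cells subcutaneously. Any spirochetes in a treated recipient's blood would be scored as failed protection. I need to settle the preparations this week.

Most people would use the donor cultures straight away, trusting antibody-free mice to preserve the clone. Yet such cultures usually include switched variants, so a good VlpA7 antibody could look useless.

I will sequence the vmp expression locus from the donors' inoculum and their day-3 and day-10 blood, before and after culture, against a known mixture. If variants become detectable only late, I will try day-3 donors first. I will challenge only with material that types as VlpA7, and type any breakthrough before scoring it as failure.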